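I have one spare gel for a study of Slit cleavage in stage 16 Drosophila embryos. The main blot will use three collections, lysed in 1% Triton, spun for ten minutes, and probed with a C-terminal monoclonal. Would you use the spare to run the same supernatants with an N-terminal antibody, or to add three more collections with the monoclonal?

Best answer: Your main blot follows one end of a protein through one extraction. After cutting, the ends can go separate ways, and a poorly soluble one will be missed however often you repeat the procedure. Six collections could all seem uncleaved because the C-terminal piece never entered the supernatant.

Choose the second antibody. An N-terminal band near 150 kDa demonstrates cleavage, whereas a missing C-terminal band can't measure it. Experience differs between labs, and no one knows why: that fragment can be distinct near 80 kDa without collagenase, or elusive until digestion reveals it near 40 kDa. Check both positions on your own blot.

If both are empty, try the pellet in hot SDS and blot the medium from gently dissociated embryos. Then compare washed cells with and without collagenase for possible matrix retention, before attributing the gap to degradation.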